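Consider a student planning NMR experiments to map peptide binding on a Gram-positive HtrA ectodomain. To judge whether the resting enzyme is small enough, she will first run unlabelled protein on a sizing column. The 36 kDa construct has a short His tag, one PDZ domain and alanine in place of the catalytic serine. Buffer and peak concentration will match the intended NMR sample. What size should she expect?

A dilute pilot can miss association in the NMR tube, but here the concentrations match. The pilot does, however, judge a natural protein by a deactivated derivative. One replaced residue can have consequences far from its own site, so the derivative's size need not be the original's.

Her alanine variant might run as a monomer, or mainly as a hexamer of about 216 kDa. The latter behaviour is known, without an explanation, in a single HtrA whose wild type is monomeric. Seeing it, she might abandon a feasible project.

Because Ser→Ala can itself alter assembly, and ligand removal cannot exclude this, she should restore the serine and size both proteins at matched loads. For the wild type, the limited Gram-positive evidence favours a monomer over a trimer, perhaps appearing near 44 kDa. A weakly active HtrA can survive both purification and NMR. She should confirm β-casein cleavage, check by gel that the protein lasts for the intended acquisition time, and judge feasibility from that sample.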